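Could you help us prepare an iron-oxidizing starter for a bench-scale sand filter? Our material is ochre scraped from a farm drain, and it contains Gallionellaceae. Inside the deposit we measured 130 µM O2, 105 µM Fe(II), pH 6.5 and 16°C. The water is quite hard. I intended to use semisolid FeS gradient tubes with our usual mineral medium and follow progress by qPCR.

Your reading of 130 µM O2 stands out, because a semisolid growth band gets only a few tens of micromolar at most, and even less Fe(II). Use liquid, but keep the settling cells off the FeS. They fall with their oxides, and a full-width plug would leave them practically without oxygen.

First, reproduce your hard water's Ca, Mg, Na and K, and check conductivity. Add nutrients, and set pH and alkalinity with bicarbonate and CO2 after autoclaving.

Next, solidify 1–2 mL of 0.5% agarose medium in each 10 mL tube. Cast 0.5–0.8 mL of FeS in 1.3% agarose at a 45° slant, keeping a ledge of plain base beside it. Add 4 mL of liquid and cap with air inside.

Before inoculating, compare O2 and Fe(II) at the ledge with your drain values. If oxygen is low, try shallower liquid or a smaller plug.

Finally, incubate 10^-4 to 10^-6 ochre dilutions in the dark at 16°C, and assay ledge deposits at day 14. The method rests mainly on one warmer spring, so keep some usual tubes for comparison.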